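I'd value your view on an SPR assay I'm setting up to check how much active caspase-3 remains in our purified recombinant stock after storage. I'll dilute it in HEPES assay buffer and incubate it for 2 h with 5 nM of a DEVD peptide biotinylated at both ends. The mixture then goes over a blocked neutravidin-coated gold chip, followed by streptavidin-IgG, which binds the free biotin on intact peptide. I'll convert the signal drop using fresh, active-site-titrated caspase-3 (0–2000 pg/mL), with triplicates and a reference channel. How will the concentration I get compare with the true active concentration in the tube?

Your signal comes from streptavidin-IgG bound to peptide that still links two biotins, so the drop reports cleavage during the incubation. If your stock had no activity left, the signal should match the no-enzyme control. Inactive caspase protein won't cut the peptide, and at these dilutions it is far too scarce to sequester 5 nM substrate.

Another protease could give the same drop, but it would have to be present and cut at a rate comparable to caspase-3. Thrombin, beta-secretase and prostate-specific antigen prefer other sequences and have no reason to be present in meaningful amounts in your purified stock. Even thrombin left from tag removal would cleave DEVD poorly. Diluting to pg/mL makes trace contaminants less relevant still, so I would dismiss this.

Handling matters a little more, since your top standard is only roughly 70 pM in active sites, and dilute enzyme can adsorb to tubes or oxidise. Those effects largely cancel if standards and samples share the same buffer, reductant, plasticware and timing. Your calibration likewise absorbs fragment competition and peptide binding to the chip by both ends.

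I would expect your result, after correction for dilution, to agree with the true active concentration within ordinary assay error. Because the standard is active-site titrated, you are measuring active enzyme, so the value will fall below total protein if storage has caused losses. Choose a dilution that lands on the steep part of the standard curve.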